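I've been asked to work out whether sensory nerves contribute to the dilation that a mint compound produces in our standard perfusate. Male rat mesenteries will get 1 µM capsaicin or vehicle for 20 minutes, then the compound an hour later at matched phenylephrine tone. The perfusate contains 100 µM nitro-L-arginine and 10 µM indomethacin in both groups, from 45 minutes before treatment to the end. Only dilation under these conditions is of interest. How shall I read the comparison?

I should consider what else capsaicin could take away. In this bed it suppresses endothelial nitric oxide (NO) through calcitonin gene-related peptide released from the nerves, and a prostanoid hides the loss from an ordinary acetylcholine control at one hour. That can mislead when the dilation under study relies on NO, because vehicle beds still have it and treated beds don't.

Here, NO synthase and cyclooxygenase are blocked in both groups throughout. The dilation I'm measuring is what remains without NO or prostanoids, so neither the loss nor the compensation would explain a gap between groups. The usual comparison is reasonable, and I have nothing to add to the protocol.

For each bed, I'll express the compound's pressure fall as a percentage of the phenylephrine-induced rise. Then I'll subtract the capsaicin mean from the vehicle mean and calculate a confidence interval, with rats as replicates. If capsaicin beds relax less, I'll report that this supports a sensory nerve contribution to the dilation that persists during NO synthase and cyclooxygenase blockade.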